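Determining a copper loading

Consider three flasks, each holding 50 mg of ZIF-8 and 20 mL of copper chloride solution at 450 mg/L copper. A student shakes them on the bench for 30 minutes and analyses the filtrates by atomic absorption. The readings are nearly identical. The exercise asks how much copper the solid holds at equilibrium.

These readings do not establish even a lower bound. ZIF-8 can bind copper rapidly, then lose part of it as the framework transforms. Even with surplus sorbent, equilibrium uptake may be about 20–25% below a reproducible half-hour figure. Evidence across laboratories is mixed, so check by sampling frequently for two hours and again at 6 and 24 hours. Once several successive late concentrations agree within error, subtract their mean from the starting concentration, multiply by solution volume, and divide by initial sorbent mass. Report any earlier uptake peak as transient.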